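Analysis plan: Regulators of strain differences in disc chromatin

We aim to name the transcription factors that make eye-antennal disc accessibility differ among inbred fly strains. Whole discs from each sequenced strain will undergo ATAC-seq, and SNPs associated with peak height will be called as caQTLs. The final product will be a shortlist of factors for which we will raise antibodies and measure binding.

A factor can reach the shortlist only if its motif is detected. In this tissue, a test over all peaks finds strong signals such as Grainyhead but misses dozens of motifs that appear within individual cell populations' regions. We will therefore test both ways.

Region sets will be cisTopic topics from a separate single-cell ATAC atlas, binarized at 0.985. Controls will be 40,000 SNPs with association FDR above 0.95, sampled randomly across the sets. Fisher's exact test will compare how often caQTLs and controls produce an absolute Cluster-Buster score change above 3. Both groups will be limited to the set under test, so that its normal motif content is not mistaken for enrichment. Correction will span all motifs and sets, and related motifs will form families.

Added families will be provisional. Using one caQTL per peak, one cutoff and one control pool, we will recount them for the real sets and for about 100 reassignments of peaks, with their SNPs, among sets of similar size and caQTL count.

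Antibody work will cover the pooled hits, and will extend to the added families only if the real gain clearly exceeds the reassigned gains.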